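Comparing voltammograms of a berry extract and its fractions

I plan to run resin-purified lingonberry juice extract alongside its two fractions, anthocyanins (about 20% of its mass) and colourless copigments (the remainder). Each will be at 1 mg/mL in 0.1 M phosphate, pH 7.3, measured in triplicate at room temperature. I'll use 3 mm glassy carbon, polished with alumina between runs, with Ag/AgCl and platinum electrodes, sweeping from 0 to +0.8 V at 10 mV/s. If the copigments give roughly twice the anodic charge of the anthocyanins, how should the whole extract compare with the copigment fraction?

The whole extract should give nearly the same anodic charge as the copigment fraction, roughly 90% of it, with a similarly shaped voltammogram.

At 1 mg/mL, the extract contains about 0.8 mg/mL copigments and 0.2 mg/mL anthocyanins. If the copigment fraction's charge is 1 and the anthocyanin fraction's is 0.5, adding their contributions gives (0.8 × 1) + (0.2 × 0.5) = 0.9. The copigments thus supply almost nine tenths of the extract's signal, being both more abundant and more responsive per unit mass.

Phenolic oxidation products can coat glassy carbon during a slow sweep, so charge need not be strictly proportional to concentration. However, the extract and copigment solutions have the same total loading and mostly the same constituents, and each starts on a freshly polished surface. Fouling should affect them similarly and leave the comparison largely intact. Expect both to stand well above the anthocyanins, with a gap between them small enough that triplicates may not clearly resolve it.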